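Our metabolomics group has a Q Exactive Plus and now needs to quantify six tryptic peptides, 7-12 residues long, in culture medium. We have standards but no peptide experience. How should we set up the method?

Use positive mode parallel reaction monitoring (PRM), ideally with heavy labelled internal standards, and analyse in Skyline (free).

- Spike standards first, desalt on C18, and use low-binding tubes. Calibrate in blank medium.
- Run a C18 column with 2 to 40% acetonitrile over 15 minutes in 0.1% formic acid, at 0.3 mL/min for 2.1 mm. Divert early salts.
- Target each strongest precursor, usually 2+, and enter its charge.
- Start at 17,500 resolution, AGC 2e5, 50 ms maximum injection and 1.6 m/z isolation. Schedule for ten points per peak.
- Test direct collision energy (CE, rather than normalised NCE) per peptide, from the minimum of 10, rising by 2 until signal falls. Short 2+ peptides ending in arginine (m/z about 400 to 460) break easily and usually prefer 10 to 12, roughly half what the customary NCE 27 applies.
- Sum three to five clean fragments.

If fragments stay weak, try targeted SIM. Freeze samples promptly, because proteases in medium degrade peptides.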